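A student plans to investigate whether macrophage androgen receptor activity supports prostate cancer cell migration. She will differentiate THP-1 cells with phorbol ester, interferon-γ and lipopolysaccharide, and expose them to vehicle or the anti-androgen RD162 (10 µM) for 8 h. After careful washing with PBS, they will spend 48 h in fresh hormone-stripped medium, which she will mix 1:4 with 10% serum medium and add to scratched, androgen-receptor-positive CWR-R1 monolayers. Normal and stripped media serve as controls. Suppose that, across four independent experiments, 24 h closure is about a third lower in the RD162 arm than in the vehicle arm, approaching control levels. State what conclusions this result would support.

If I imagine this conclusion turning out wrong despite clean controls, my first suspect is RD162 reaching the cancer cells. They have their own androgen receptor, and neither control medium has been in contact with drug-treated macrophages, so neither would reveal carryover.

How much could get through? If each of three washes leaves roughly 5% of the liquid, 10 µM falls to around a nanomolar before any further dilution. Drug held in cells matters more, because RD162 is lipophilic. As a rough estimate, a million cells occupying 2 µL and concentrating it tenfold would release enough to give 100 nM in 2 mL, or about 20 nM after mixing. I would expect substantial receptor blockade in serum to need hundreds of nanomolar or more. CWR-R1 cells are also castration-resistant and express receptor variants lacking the drug's binding domain. Such a trace is unlikely to remove a third of their closure. The return towards control levels also fits loss of a macrophage stimulus.

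Next I wonder whether RD162 simply leaves fewer macrophages to condition the medium. Erasing most of the stimulus would probably require substantial cell loss, which seems unlikely after eight hours with this class of drug, and would be easy to see at collection.

Finally, closure can include proliferation. Explaining the whole effect that way would need a large growth difference within one day from diluted medium, so I expect movement to account for much of it, though division may contribute.

I would take the result as showing that these activated THP-1 macrophages release factors that promote CWR-R1 wound closure, and that anti-androgen pretreatment removes most of that activity. This supports her hypothesis that macrophage androgen receptor activity promotes cancer cell migration in this model. It does not identify the factor or establish the effect in tumours, and receptor knockdown in the macrophages would be the natural way to strengthen the attribution.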